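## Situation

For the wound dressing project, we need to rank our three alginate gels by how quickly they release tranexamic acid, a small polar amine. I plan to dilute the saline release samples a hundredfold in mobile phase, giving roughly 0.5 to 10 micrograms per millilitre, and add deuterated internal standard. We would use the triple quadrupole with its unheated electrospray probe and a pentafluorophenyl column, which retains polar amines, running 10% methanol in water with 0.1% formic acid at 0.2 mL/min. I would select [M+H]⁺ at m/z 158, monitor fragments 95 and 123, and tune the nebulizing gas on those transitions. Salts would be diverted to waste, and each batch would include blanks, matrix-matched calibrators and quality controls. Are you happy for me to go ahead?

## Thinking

Let's see whether anything other than release could make one gel look faster than another. The first candidate is ion suppression, since the gels might shed different amounts of alginate or calcium. But a hundredfold dilution takes physiological saline to about 1.5 millimolar, the column holds the drug back while salts go to waste, and the deuterated standard should experience nearly the same suppression as the analyte. With matrix-matched calibrators as well, I can't see that producing a false ranking.

Could something else be counted as drug? Tranexamic acid has a mass of about 157, so 158 is right. Losing ammonia and water gives 123, and a further loss of carbon monoxide gives 95. Sodium formate makes a cluster nearby at 159, but unit resolution, diversion and fragment selection all work against it. A gel component would have to match the retention time, precursor and both fragments, which seems remote.

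The unheated probe deserves a thought, because 90% water at 0.2 mL/min is harder to spray and dry than a solvent rich in methanol. That could cost signal or steadiness. However, this flow is within the ordinary range for gas-assisted electrospray, the amine is already protonated in formic acid, and micrograms per millilitre is plentiful for a triple quadrupole. You are also tuning the gas on the very transitions you will measure, and any remaining instability would show in the quality controls.

With that much analyte, saturation is perhaps more plausible than weak signal. A flattening response could imitate a release plateau and make different gels look alike. Yet your range is only twentyfold, the internal standard compensates for much of any saturation in the source, and calibrators across that range would bend visibly if the detector were overloaded. The design can already distinguish that from a gel running out of drug.

Each plausible way for the measurement to mislead you is either corrected or exposed by something you have included, so I'm confident it can rank these gels. Yes, go ahead as planned.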